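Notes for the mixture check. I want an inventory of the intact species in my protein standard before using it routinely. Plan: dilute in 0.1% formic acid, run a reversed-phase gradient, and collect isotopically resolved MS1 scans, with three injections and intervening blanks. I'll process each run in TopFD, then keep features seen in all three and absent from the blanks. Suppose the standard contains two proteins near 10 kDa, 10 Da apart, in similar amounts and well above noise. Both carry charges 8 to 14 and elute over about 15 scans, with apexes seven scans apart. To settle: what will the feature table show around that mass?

The table should show two separate features near 10 kDa, about 10 Da apart, each with charges of roughly 8 to 14, similar abundance and its own retention apex. Both should pass the replicate and blank filters.

The main question is whether the overlapping signals could be merged. At 10 kDa, an isotope envelope is roughly 6 Da wide at half height, so envelopes 10 Da apart meet only in their tails and keep distinct maxima. Their spacing runs from 1.25 m/z at charge 8 to about 0.71 m/z at charge 14, which is easily seen in isotopically resolved scans. The seven-scan offset also gives each protein scans in which it dominates, and neither is weak enough to be lost beneath the other. TopFD therefore has ample evidence to assign two masses.

Deconvolution occasionally misplaces a monoisotopic mass by 1 Da, so allow for that when matching injections. Such a slip is far too small to confuse this pair. Enter both proteins in the inventory.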